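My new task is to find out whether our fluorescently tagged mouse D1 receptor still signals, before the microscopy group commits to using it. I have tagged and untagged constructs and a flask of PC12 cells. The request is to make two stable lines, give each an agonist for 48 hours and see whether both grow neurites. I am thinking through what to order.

Neurites build up from all the stimulation a cell receives, and PC12 cells supply dopamine themselves. Any functional D1 line may thus sprout throughout selection and afterward, leaving my agonist little to add.

I need haloperidol, at 10 µM, to shield both receptors during culture and plating. After a thorough next-day washout, I need reserpine, also at 10 µM, to hold dopamine down in every assay well. Then I can score agonist minus vehicle within each line. The dopamine explanation is only inferred, so I'll check that reserpine really lowers my baselines.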